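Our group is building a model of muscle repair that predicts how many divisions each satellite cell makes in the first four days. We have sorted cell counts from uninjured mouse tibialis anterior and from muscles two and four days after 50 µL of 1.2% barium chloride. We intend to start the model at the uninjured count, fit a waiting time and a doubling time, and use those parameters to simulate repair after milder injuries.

No count was taken between the 50 µL injection and day two, yet most satellite cells die in that gap. The model starts with cells that are no longer there.

Let U be the uninjured count, s the surviving fraction, L the lag before expansion and T the doubling time. In a simple growth model, the count after the lag is:

N(t) = U × s × 2^((t − L)/T).

Net doublings are therefore log₂[N(t)/(U × s)]. Assuming complete survival misses log₂(1/s) doublings and inflates the fitted lag by T × log₂(1/s). Losing half the cells thus adds a whole doubling time.

Measuring s repairs that arithmetic, but 50 µL also lengthens the real lag, which would carry over into your simulations. You need new early data at 10 µL, where survival is about half and division starts sooner.

1. Under anaesthesia and analgesia, administer 10 µL of 1.2% barium chloride through a 30-gauge needle on a microsyringe. Standard practice is to spread it along the muscle during a ten-second withdrawal, stopping briefly before exit.
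2. Obtain pilot counts without injury and at 18 and 48 hours. Set s = N(18 hours)/U.
3. Compare s with Pax7 counts in tissue, since sorting recovery can vary. Values around one-third to one-half are expected, while much lower ones suggest a delivery problem.
4. Look for undamaged areas at multiple levels, as their cells will not follow the growth equation. Adjust placement first.
5. Size each sample as required cells over cautious yield, starting from 1,800 per muscle.
6. Fit L and T to a denser series of absolute counts, starting from U × s, and label them as properties of survivors at this dose.

Agreement in day-four proliferation cannot validate L, because the volumes look alike by then. Little is known about other doses, so test any extrapolation to milder injuries directly.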